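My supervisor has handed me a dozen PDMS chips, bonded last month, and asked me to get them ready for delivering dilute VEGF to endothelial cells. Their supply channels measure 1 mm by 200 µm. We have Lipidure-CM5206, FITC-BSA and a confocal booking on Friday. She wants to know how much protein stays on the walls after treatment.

My instinct is to use ethanol because it leaves PDMS dimensions alone. That gentleness is probably its weakness, though: without swelling, the polymer gets little foothold, and albumin can stick as if I had done nothing. I will make the 0.5 wt% solution in 10% ethanol and 90% chloroform by volume.

That calls for the fume hood, a glass syringe and PTFE tubing. One chip will show me how brief the fill must be to avoid delamination. After draining, I will vent overnight and apply vacuum, continuing until weight stabilises and the channels regain their size. Sterilisation and a buffer rinse follow. The endothelial growth area must stay uncoated.

On Friday, untreated, ethanol-only and chloroform-mixture channels will each get medium with 0.2 mg/mL FITC-BSA at 5 µL/min for three hours, then water. From matched images I will report (coated − background)/(untreated − background). I expect only the chloroform group to fall well below one, but the evidence is too slim to promise a number. VEGF will need its own outlet assay.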